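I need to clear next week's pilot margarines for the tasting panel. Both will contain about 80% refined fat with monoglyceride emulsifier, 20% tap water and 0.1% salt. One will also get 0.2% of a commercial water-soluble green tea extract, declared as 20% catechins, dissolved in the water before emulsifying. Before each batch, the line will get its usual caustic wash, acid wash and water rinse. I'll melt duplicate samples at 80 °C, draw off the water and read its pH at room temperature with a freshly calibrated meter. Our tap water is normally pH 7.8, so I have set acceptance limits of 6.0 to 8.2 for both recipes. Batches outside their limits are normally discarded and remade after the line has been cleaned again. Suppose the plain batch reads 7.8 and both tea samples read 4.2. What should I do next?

A fall from 7.8 to 4.2 means that enough acid was present to exhaust essentially all the bicarbonate in the tap water. A freshly calibrated meter that reads the plain batch correctly is unlikely to be so far out. The fat, emulsifier, salt and melting step are common to both recipes, so they cannot reasonably explain the difference either.

Could acid wash have remained in the line? Each batch follows its own cleaning, so the plain result does not vouch for the rinse before the tea batch. Nor does agreement between duplicates help, since both would contain the same residue. I cannot dismiss this, and people are going to eat the product.

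The extract is the other possible source. Catechins are very weak acids and would not take tap water to 4.2, but they make up only a fifth of the powder. The remainder could include organic acids from the leaf, or citric or ascorbic acid added for stability. The dose is also larger than it looks, because 0.2% of the margarine is 1% of its water, or ten grams per litre. If just a few percent of that were citric acid, it could overcome the buffering of ordinary tap water. My limits were based on water alone, so a correctly made tea batch might fail them every time. I would then discard it, clean the line and get 4.2 again.

The two explanations predict different results away from the line. I will hold the batch and, in clean glassware, prepare tap water with 0.5% salt, with and without 1% of the same extract. I will heat both to 80 °C, cool them and read the pH. I think the extract is the likelier cause, though not surely enough to serve the margarine untested. If its solution reads near 4.2, I will set limits for that recipe around the bench value and clear the batch against them. If it reads well above that, I will discard the batch and investigate the rinse.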